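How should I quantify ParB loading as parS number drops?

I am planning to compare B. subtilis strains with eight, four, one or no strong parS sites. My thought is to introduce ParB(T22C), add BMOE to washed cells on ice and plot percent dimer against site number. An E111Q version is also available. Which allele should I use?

Neither will give you a loading curve by cross-linking. With normal hydrolysis, the dimer is barely detectable in chilled cells even with all eight sites, although ParB is well localized. E111Q gives a strong band that falls only mildly without those sites, and it is less enriched at parS. Any such assay must separate your eight-site and zero-site strains, then track ChIP, before it counts as loading. Keep hydrolysis intact and compare local enrichment by ChIP-qPCR at retained parS sites, their flanks and a distant locus, cross-checked by imaging foci.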